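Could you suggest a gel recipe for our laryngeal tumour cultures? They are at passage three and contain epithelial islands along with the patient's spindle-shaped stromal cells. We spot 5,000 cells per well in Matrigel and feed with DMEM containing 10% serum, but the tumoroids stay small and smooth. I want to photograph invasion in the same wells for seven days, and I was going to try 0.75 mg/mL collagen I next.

Fibroblasts in densely spotted tumour cultures pull on collagen I and can destroy the gel in about five days, so leave it out. No safe dose is established. Spot into pure Matrigel at 4 mg/mL and let the medium drive invasion. Collect medium from cancer-associated fibroblasts at 80–90% confluence in DMEM/F12 with 10% serum, centrifuge it, filter at 0.22 µm, and mix it 1:1 with complete Endothelial Cell Growth Medium 2. The evidence is limited, so first follow untreated wells for all seven days, watching for retraction from day five.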